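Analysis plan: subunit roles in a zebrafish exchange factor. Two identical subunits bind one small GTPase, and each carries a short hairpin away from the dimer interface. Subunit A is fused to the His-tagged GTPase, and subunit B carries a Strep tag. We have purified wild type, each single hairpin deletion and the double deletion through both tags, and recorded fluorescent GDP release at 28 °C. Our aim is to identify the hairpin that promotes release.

Admit a construct to the primary comparison only after showing that it stays intact at 28 °C in assay buffer. We will test all four by size exclusion with multiangle light scattering, requiring one species of the predicted mass, without free B dimers or assemblies of roughly double mass.

Rates alone cannot settle the question. Losing A's hairpin may weaken the GTPase contacts that keep B attached. Escaped B would form wild-type dimers, which could act on the mutant and make an essential hairpin seem unnecessary.

Samples will come from early Strep fractions with balanced bands, gel-filtered cold and assayed promptly. We will compare binding, release and turnover against GTPase alone and untethered mixtures.

For intact constructs that do not exchange subunits, retained activity will be (mutant rate − double-deletion rate)/(wild-type rate − double-deletion rate). Unstable samples will be reported as mixtures and excluded from the assignment, whether fast or slow.

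Dissociation would not itself prove rescue. We will test its plausibility by titrating free wild-type dimer into the double deletion.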